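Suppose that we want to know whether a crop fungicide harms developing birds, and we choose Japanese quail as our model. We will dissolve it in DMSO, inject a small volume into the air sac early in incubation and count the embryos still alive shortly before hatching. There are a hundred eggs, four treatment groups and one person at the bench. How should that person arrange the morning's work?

Most of you would line the eggs up, blunt ends to the ceiling, and inject along the rows. Think about what the first egg is doing meanwhile. It is standing with a dose inside it.

In early chicken embryos given DMSO by this route, we know from practice that even a few minutes like that means more deaths. Solvent controls suffer too, and whichever group stands longest can appear poisoned. That knowledge comes from chickens. It hasn't been established for quail, but you have no grounds for treating a wait as harmless, so borrow the chicken routine.

First, incubate the eggs on their sides, with turning. Second, melt your paraffin and set out a horizontal rack before you begin. Third, take one egg, raise its blunt end, make the hole and place the dose on the inner shell membrane. Chicken eggs get 20 µl on day 4, but you must choose a volume and age suited to the smaller, faster-developing quail. Fourth, seal it and lay it down at once. Now you may pick up another. Finally, carry on incubating horizontally, with turning.

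About nine in ten healthy chick embryos reach day 18 this way. That figure is a working track record, with no head-to-head test behind it.

What if your protocol insists on a standing period? Randomly assign about 20 DMSO-injected eggs to go flat immediately and 20 to stand for the longest wait, and add some flat, uninjected eggs. Candle them blind through to your endpoint. Clearly greater losses in the standing group tell you to abandon the wait, though they don't tell you the mechanism. If both injected groups fare badly, examine volume and technique, or incubation if the uninjected ones die too, and repeat. If all do well, a modest penalty could still be hiding, so keep any required wait brief and identical for every group.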